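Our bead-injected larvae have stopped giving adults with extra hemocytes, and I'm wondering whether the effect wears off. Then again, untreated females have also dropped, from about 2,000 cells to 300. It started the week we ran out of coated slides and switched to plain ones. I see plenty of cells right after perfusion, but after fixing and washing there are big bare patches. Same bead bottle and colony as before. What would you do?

I'd go back to coated slides, because your cells are almost certainly washing off. The timing, the bare patches and the drop in untreated females all fit, so these counts can't tell you whether the bead effect wears off.

To confirm it in an afternoon, split perfusate from a few untreated females between coated and plain slides, and photograph the same fields before fixing and after washing. These are the fixes, in order of importance:

- Restore the coating. Borrow or reorder the original type, or cover clean slides with 0.01% poly-L-lysine for 10 minutes, rinse with water and dry completely.
- Give the cells time to attach. Allow 20 to 30 minutes in a humid chamber, then fix in 4% formaldehyde for 10 to 15 minutes.
- Wash gently. Add and remove liquid at the edge of the spot, ideally inside a hydrophobic pen ring.

If losses continue, count fresh perfusate in a hemocytometer, which avoids washing altogether.

Once untreated females are back near 2,000, repeat the comparison with bead-injected, sham and untreated groups at your original adult age. Add a later age if you still want to test for fading. Set aside all the plain-slide counts rather than scaling them up, since hemocyte types differ in how well they stick and the loss may differ between treatments.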